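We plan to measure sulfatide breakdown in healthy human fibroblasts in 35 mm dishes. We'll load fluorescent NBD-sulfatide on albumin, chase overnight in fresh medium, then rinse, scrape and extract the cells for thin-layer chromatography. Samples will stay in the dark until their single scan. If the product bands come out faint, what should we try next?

Most people would blame photobleaching, but your samples will hardly see light.

I'd look at the harvest, where you keep one part of a culture to speak for all of it. If the thing being measured collects in the other part, the total reads low. Something similar happens in flies lacking parkin: isolating mitochondria hides most of a damage marker, probably because the damaged ones end up in fractions nobody keeps.

Your unkept fraction is the overnight medium. Human fibroblasts export most of their fluorescent sulfatide products, so your active cells could look sluggish. Settle that by running medium and cell extracts side by side once.

Improve the loading too. Sulfatide is negatively charged and can be delivered like DNA. FuGENE HD gives three to four times albumin's uptake in an astrocytoma line, though you'll need to check the gain in fibroblasts. Per dish, dissolve 5 nmol in 1.5 µL methanol and mix with 1.5 µL FuGENE HD. Load for 6 hours, wash, chase for 18 hours, and recover the lipids from the chase medium on a C18 column.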